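A haematologist would naturally assume that blood on a gentle mixer stays as it was drawn. In citrate tubes, though, platelets gradually clump, and after a few hours a normal count can read low.

Likewise, a geneticist might trust a warm digestion to open tough nematode worms harmlessly. Their RNA can emerge fragmented, probably because their own enzymes attack it before being inactivated. In each case, change during handling can be mistaken for biology.

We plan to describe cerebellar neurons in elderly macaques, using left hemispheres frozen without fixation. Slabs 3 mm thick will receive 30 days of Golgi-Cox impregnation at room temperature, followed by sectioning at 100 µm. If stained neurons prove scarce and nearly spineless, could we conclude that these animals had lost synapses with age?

Look for a long interval in which the specimen remains active. Its original structures dwindle throughout that interval.

| Case | Interval | Misleading result |
|---|---|---|
| Blood | Mixing | Too few platelets |
| Worm | Warm digestion | Short RNA |
| Brain | Warm impregnation | Few neurons and spines |

The conclusion would be unsafe, because decay could leave neurons scarce and bare at any age. Blood can be counted promptly and worms milled instantly, but a slab needs weeks of staining, so its decay must be slowed.

Thawed, unfixed human brain self-digests in warm Golgi-Cox solution, losing about three quarters of its stainable neurons. Suspect the same in macaques. Impregnate for 30 days in ice water, using chilled solution and accepting slightly less dendritic reach. Keep an adjacent slab warm: if it shows fewer neurons and spines, handling is contributing to the scarcity.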